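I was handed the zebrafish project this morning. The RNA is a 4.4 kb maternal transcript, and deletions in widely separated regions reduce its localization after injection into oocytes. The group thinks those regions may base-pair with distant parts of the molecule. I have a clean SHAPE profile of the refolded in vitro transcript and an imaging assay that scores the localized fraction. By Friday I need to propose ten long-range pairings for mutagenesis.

My first instinct is to take the least reactive helices from a SHAPE-directed fold. But that profile describes the main conformation of naked RNA, and my pairing might form only briefly or with oocyte proteins. The restraint adds 2.6 × ln(reactivity + 1) − 0.8 kcal/mol, penalizing pairing above roughly 0.36. I could be steering the program away from my answer. Sampling more structures or nudging the constants would leave much the same penalty.

So I need a second fold with no SHAPE data. I will run both on the whole sequence, with unlimited pairing distance and suboptimal sampling, forcing nothing that hasn't been independently verified.

Then I'll pool the distant helices and mark them shared, SHAPE-only or thermodynamics-only. I'll rank by pairing probability inside each group, since averaging would sink anything found just once. Four shared and three from each remaining group seems sensible, though that allocation is untested.

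I must resist crossing off a thermodynamics-only helix because one side is reactive or sits in a local hairpin. A pairing that needs protein could look exactly like that in my tube. Probing the same material again wouldn't settle it.

I'll also look for complementary stretches left near each other in the SHAPE model, counting the base pairs crossed to get between them. That is only a hint, with unknown predictive value.

Each candidate gets two single-strand mutants and a compensatory double, scored relative to wild type. If the singles were 0.5 and 0.4, independent defects would predict 0.2. I'd want the double clearly above that and above 0.5, even without full rescue. I'll repeat weak effects with competing RNA.

The evidence for this strategy is slim, so I'll track which groups deliver. And since both folds omit pseudoknots, I won't call any unlisted pairing excluded.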